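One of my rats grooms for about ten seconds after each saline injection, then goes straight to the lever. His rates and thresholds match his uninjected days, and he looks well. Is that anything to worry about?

No, that is normal. Rats commonly groom briefly after being handled or injected, and his prompt return to the lever, with unchanged rates and thresholds, shows that it isn't affecting your measurements. Keep him in the study and carry on with the same routine.

A line in his record is enough, and it gives you a useful comparison for drug days. I would only look more closely if something changed:

- If the grooming stretches to minutes or becomes persistent licking of one spot, check the injection site for swelling, redness or broken skin.
- If his saline sessions begin to drift from his uninjected ones, review the injection technique and try a fresh vial of saline.
- If he becomes hunched, loses weight or guards his abdomen, pause testing and ask the vet to see him.

For repeated injections, the usual habits of using a new needle, warming the saline to room temperature and alternating sites where the route allows will keep him comfortable. Keep the interval between injection and session start the same as for your other rats, as ten seconds of grooming needs no special allowance.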